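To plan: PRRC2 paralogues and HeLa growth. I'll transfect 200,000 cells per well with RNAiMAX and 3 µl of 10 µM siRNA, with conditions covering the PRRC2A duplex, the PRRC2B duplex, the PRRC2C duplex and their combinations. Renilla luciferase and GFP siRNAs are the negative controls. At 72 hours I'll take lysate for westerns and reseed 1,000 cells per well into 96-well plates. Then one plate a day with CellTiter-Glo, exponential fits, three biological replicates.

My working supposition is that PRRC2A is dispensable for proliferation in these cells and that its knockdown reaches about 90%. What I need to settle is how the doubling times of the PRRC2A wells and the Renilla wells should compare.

If PRRC2A is dispensable, removing 90% of it should leave growth unchanged, so the question is whether the procedure could create a difference by itself.

The likeliest source would be an off-target effect of the single PRRC2A duplex or of the Renilla control. You are using 30 pmol per well, or roughly 12–15 nM in a typical six-well volume. Seed-mediated repression can occur at that ordinary dose, but it would need to shift the doubling time by a few hours to stand out, which is possible without being the expected outcome. The GFP siRNA helps reveal an unusual control, and a second PRRC2A duplex would check any slowing. The Renilla siRNA cannot interfere with CellTiter-Glo, whose luciferase is an unrelated enzyme supplied in the reagent.

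Knockdown will also fade during the growth curve, since reseeding happens three days after transfection. That could hide a modest real requirement, but it cannot create a difference if the protein is dispensable. A western from parallel wells near the end would show how much of the curve supports that conclusion.

Finally, crowding could bend the curves. At roughly one doubling a day, 1,000 cells become about 16,000 by day four and 32,000 by day five, approaching confluence. This should affect both conditions equally, and fitting only the log-linear portion deals with it. Any constant difference in seeding or ATP per cell changes the intercept rather than the slope.

You should expect essentially the same doubling time in the PRRC2A and Renilla wells, roughly 20–26 hours depending on your HeLa stock, with a ratio near 1 and the GFP wells alongside them. Differences of an hour or two would be ordinary scatter. That result would still be compatible with redundancy among the paralogues, which your combinations will test.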